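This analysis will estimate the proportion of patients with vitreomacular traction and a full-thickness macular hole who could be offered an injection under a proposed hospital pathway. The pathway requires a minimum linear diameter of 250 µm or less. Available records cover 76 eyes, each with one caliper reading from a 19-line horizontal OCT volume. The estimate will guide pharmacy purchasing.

Recorded diameters will be treated as approximate lower bounds, because the required dimension is the waist of the widest meridian, and horizontal scans usually miss that meridian. Counting raw values alone would tend to overstate eligibility. We will calculate the proportion both before and after adding 45 to 50 µm, and label readings of about 210 to 250 µm as probably too large. Tables will show raw value, scan mode and probable group. Since the correction has little external validation, we will check it against the mean difference in new patients scanned both radially and horizontally.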